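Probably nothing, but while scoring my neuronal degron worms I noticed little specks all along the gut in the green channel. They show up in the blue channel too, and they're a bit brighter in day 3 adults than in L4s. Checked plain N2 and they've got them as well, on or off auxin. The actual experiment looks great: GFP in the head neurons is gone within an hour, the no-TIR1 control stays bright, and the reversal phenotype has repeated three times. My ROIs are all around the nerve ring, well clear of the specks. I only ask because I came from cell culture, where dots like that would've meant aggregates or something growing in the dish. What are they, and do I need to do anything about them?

Those are almost certainly gut granules, and you don't need to do anything about them. They're normal lysosome-related organelles in the intestinal cells, and their contents autofluoresce in both the blue and green channels. Gut autofluorescence tends to rise with age, so brighter specks in day 3 adults are expected. Seeing them in plain N2, on or off auxin, rules out aggregates of your tagged protein or an effect of the treatment, and contamination isn't a concern with this pattern.

Your ROIs are clear of them, and the rapid GFP loss, bright no-TIR1 control and repeatable phenotype all say the experiment is working. Carry on as you are.

If you ever need to measure closer to the gut, a few habits help:

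1. Image age-matched N2 at the same settings to see how much signal is background.
2. Check doubtful spots in the blue channel, where granules show up and GFP barely does.
3. Use a narrow bandpass GFP emission filter to cut down the bleed-through, or a longpass filter when scoring by eye, since granules then look yellowish against the green of GFP.

If the specks appear in a figure, just label them as intestinal autofluorescence in the legend. Worm readers will recognize them immediately.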